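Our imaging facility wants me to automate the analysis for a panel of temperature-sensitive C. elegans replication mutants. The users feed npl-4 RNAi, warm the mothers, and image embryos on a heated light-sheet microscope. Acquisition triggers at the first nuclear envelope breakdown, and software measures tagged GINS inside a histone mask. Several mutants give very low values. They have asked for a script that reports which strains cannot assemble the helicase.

The trigger is what needs changing. However precisely we measure mitotic GINS, a low value can come from failed activation as well as failed assembly. Using mutants and a light sheet doesn't alter that.

I need acquisition running from the end of meiosis II, well before pronuclear migration, centred on the maternal chromosomes near the polar body. Their rapid expansion depends on DNA unwinding, so both kinds of mutant should leave me a small, dense mask in which to look for GINS. This won't transfer to stages where replication starts on decondensed chromatin.

The users should omit npl-4 RNAi and supply equally warmed wild-type, cdc-45 RNAi and mcm-10 deletion embryos. Those calibrate normal initiation, absent assembly and late activation.

My script will extract time to decondensation and GINS intensity in the mask relative to the surrounding nucleoplasm. Delayed and unenriched will return "assembly", conditional on normal nuclear GINS and a separate licensing check. A footnote will say that a further activation role can't be seen. Delayed and persistently enriched will return "suspected activation".

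That second label should prompt bench work. CDC-45 must be on the chromosomes too, with a tag shown to be harmless, since mCherry may compromise it. Brief EdU labelling should fall, although that fits both classes. Severe activation mutants should lack TIM-1 accumulation and have few RPA foci beside an rnr-1 RNAi sample. If the normal protein needs CDC-45 or GINS to reach chromatin, that also fits an activator.

No delay will return "unresolved", because the allele could be leaky or its function redundant. I'd suggest GFP RNAi against an endogenously tagged copy, with verified signal loss and mCherry reporters, plus a cross into the mcm-10 deletion to look for extra delay despite CMG buildup. I'll also keep recording through AB division, where segregation errors may first appear.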